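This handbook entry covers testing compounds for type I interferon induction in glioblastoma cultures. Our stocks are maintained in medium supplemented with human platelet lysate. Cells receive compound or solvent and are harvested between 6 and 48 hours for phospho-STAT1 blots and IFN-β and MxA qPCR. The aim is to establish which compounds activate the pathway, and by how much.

The supplement matters here, because platelet lysate can activate this pathway even at 2.5%, leaving solvent controls already stimulated.

1. Move cells into 10% fetal bovine serum (FBS) for two or three passages, or longer if needed, so that activation can fade.
2. Keep a parallel lysate culture, because the evidence is limited and your line needs checking.
3. Measure both cultures unstimulated, normalising to the FBS vehicle. Separate normalisation would conceal the difference.
4. Test compounds in FBS once its baseline is low, stable and responsive to interferon, since a raised baseline shrinks fold induction.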